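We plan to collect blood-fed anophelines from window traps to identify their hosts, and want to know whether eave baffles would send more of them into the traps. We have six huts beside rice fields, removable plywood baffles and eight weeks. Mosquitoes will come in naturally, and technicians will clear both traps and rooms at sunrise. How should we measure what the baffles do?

Before picking a summary, notice that your treatment could alter the total you would naturally divide by. Division only cancels nuisance variation if both quantities respond in proportion, and otherwise it creates a trend of its own. In calcium imaging, for instance, the dye Fura-2 is read as a ratio of two signals, and when they fade at different speeds the ratio drifts although calcium is steady.

For you, the tempting summary is trap/(trap + room). Baffles sit across the entrance, so they might keep mosquitoes out as well as in. If the room count falls proportionally more than the trap count, the share goes up, and you could credit the baffles with diversion while getting fewer blood meals to analyse. Neither rotation nor a small P value would expose the mistake.

Let absolute counts decide, because the share can rise with no extra capture. Not every laboratory finds this, so test it at your site. Rotate the baffles and record fed females per hut-night in the trap, in the room and in total, keeping culicines separate. Model each count with hut, sleeper and date included, and report baffled-to-open ratios with confidence intervals. More in the trap with an undiminished total makes diversion plausible. With a flat trap catch and an emptier room, write that no gain was demonstrated and that entry may have been restricted.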